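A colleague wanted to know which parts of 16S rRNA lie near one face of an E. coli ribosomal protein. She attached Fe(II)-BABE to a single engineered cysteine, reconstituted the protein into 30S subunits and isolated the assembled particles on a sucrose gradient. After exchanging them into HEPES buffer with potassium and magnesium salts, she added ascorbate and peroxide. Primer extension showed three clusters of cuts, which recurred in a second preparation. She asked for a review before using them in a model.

Her purified system is appropriate, and she can go on to quantify the cuts.

Probing in plain buffer becomes troublesome when a protein with loose sequence preferences meets a largely unstructured RNA, such as naked pre-mRNA. The conjugate then binds and cuts at many weak sites. Dilute nuclear extract can clarify such a map, probably because its proteins cover those sites. Her RNA, however, is folded inside an assembled subunit, and the gradient removed free conjugate. Extract would have no such background to suppress, and it would bring in radical scavengers.

She should finish with the usual controls. Subunits containing mock-conjugated cysteine-free protein should go through the same procedure. After normalizing the lanes to invariant background bands, she should divide each band's intensity by its intensity in that control. Ratios of at least 2 count as strong, while those from 1.2 to 2 are weak and need replication. Once she has confirmed that the modified protein supports normal subunit function, the reproducible cuts can serve as evidence of proximity to the tether.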